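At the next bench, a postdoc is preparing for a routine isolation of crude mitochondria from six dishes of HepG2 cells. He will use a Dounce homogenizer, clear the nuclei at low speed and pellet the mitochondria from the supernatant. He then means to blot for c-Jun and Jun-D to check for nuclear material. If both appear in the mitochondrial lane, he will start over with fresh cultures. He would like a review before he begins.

Both of his nuclear markers are proteins that HepG2 mitochondria contain. In these cells c-Jun and Jun-D localize to the organelle, bind its DNA and appear in mitochondrial fractions with no detectable histone H3. Agreement between the two bands would look persuasive, yet a good preparation produces it too. He could start over repeatedly without ever satisfying his rule.

The essential revision is to replace them with H3. Chromatin contains it in abundance, and mitochondrial DNA is not packaged in histones. His conclusion will then concern chromatin carryover, since H3 does not report escaped soluble nuclear proteins. He should add VDAC1 to identify the mitochondrial fraction.

He should save the nuclear and cytosolic fractions along with the mitochondria, assay their protein, and load the same amount of each, up to 21 µg. After 10% SDS-PAGE and transfer to PVDF, he should start with anti-H3 at 1:5,000 and anti-VDAC1 at 1:1,000.

The nuclear lane gets read first, because strong H3 there makes its absence elsewhere meaningful. He should expect H3 in that lane alone and VDAC1 in the mitochondrial lane alone. Any fractions already under suspicion because of Jun can be reprobed in the same way.

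Clear H3 among the mitochondria would call for action. The first thing to try is respinning or gentler Dounce strokes, followed by another H3 blot before he interprets any Jun signal.

A claim of his own about mitochondrial residence would need an independent method. Immunogold electron microscopy of cryosections is workable, counting mitochondrial relative to cytoplasmic labeling in about 50 or more images per factor against a secondary-only control. A routine purity check does not require it.

My recommendation is that he keep his isolation procedure, order the H3 antibody, and accept a VDAC1-positive, H3-negative pellet even when it contains both Jun proteins.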